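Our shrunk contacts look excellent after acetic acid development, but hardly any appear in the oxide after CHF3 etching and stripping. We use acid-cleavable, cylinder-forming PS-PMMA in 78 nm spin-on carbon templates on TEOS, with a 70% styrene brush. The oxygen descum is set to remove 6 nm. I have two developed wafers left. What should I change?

Most people would first lengthen the acid soak, but acetic acid cannot dissolve the likely obstruction, which is PS. Despite its styrene content, your brush may leave TEOS PMMA-wetting while making the walls PS-wetting. PMMA blocks then line the floor, and their PS partners build a plug under the cylinder. Expect tens of nanometers, far beyond your descum.

Use one wafer for cross-sectional TEM, and measure the polymer between each pore and the oxide. Briefly etch another piece in directional oxygen and section it to obtain the in-hole rate. Your new time is thickness divided by rate, plus overetch. Provided enough mask will survive, apply it to a piece of the second wafer, run CHF3, strip, and check opening and diameter.

To confirm the cause, anneal lamellar PS-b-PMMA at 1.25 periods on both materials, brushed and unbrushed. Islands on brushed carbon indicate PS wetting, while holes on brushed TEOS, matching bare oxide, indicate PMMA wetting. Neutralizing the floor might prevent plugging, but that remedy has only been simulated, so verify it by TEM.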